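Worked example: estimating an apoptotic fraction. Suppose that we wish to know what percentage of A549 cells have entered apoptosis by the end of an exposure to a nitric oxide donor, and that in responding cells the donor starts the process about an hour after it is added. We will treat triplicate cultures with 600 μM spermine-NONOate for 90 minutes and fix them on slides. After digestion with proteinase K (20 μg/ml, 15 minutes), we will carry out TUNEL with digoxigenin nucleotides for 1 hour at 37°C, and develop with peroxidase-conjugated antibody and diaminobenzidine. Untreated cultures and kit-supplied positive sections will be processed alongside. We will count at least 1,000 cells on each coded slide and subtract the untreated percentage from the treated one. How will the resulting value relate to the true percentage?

We first compare the timing of the exposure with the event that the assay detects. Responding cells begin apoptosis at about 60 minutes and are fixed at 90, so they have had only about 30 minutes to progress. TUNEL labels the DNA ends produced by extensive fragmentation, a late step that follows mitochondrial permeabilisation, caspase activation and release of the nuclease. In A549 cells, reaching that stage generally takes hours. Most responding cells will therefore be fixed with their DNA still largely intact, and will be scored as negative. The hour of labelling adds no time for progression, because the cells are already fixed.

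The controls cannot correct this. The positive sections show that the reagents work, subtraction removes background, and counting 1,000 coded cells improves precision without revealing unlabelled responders. Direct DNA damage from nitric oxide might label some cells, but that would not measure entry into apoptosis either.

To estimate the responding fraction, we should wash out the donor at 90 minutes and follow parallel cultures for roughly 4 to 24 hours, collecting floating cells too and including an earlier marker such as cleaved caspase-3.

As designed, the treated-minus-untreated value will probably be close to zero and will substantially underestimate the true percentage of cells that have entered apoptosis.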